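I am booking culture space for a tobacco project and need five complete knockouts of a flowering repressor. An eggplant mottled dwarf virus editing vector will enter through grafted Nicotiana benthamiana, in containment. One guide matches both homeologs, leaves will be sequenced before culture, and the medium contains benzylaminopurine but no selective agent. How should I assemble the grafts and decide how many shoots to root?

Start with the shoots, since you will be measuring one population and harvesting from another. When only some cells found the next stage, any growth advantage changes the proportions.

Here uninfected cells apparently regenerate more readily, so leaf sequencing will flatter your prospects and you could book too little space. Edited plants come out at around half the leaf indel frequency, and complete knockouts are rarer still.

Get the richest starting tissue by making tobacco the rootstock. Although a tobacco scion looks like the better sink, the rootstock position gives roughly triple the editing. Let the N. benthamiana scion heal for a week, inoculate it, and keep the tobacco side shoots for harvest. With leaves at 50% or better, budget on one complete knockout in seven regenerants. Five then need about 36 on average, so root 55 and genotype both homeologs.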